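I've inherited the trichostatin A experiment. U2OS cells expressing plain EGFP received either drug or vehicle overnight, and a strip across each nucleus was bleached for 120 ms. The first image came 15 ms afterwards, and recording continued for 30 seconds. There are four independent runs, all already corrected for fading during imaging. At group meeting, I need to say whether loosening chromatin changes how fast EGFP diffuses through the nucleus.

I need to distinguish a change in speed from a change in how many molecules are slow. A slow few percent would sit in the strip and bleach heavily. If the drug merely removed them, a one-component fit would tell me that EGFP had sped up. Whether plain EGFP has such a pool is contested, so these cells need their own check.

I'll solve ∂c/∂t = D∇²c − k(x,t)c within each nuclear outline, allowing no flux across it. The bleaching rate k acts for 120 ms, followed by 15 ms of darkness, and I'll tune it to match the first image. Skipping that timing would itself lower D. Fading is already corrected, so I'll leave it out.

One component comes first for both drug and vehicle. Then I'll try two, starting at 50 and 1 µm²/s with 5% slow, and fitting the whole tail. The extra pool survives only where it removes a residual pattern that recurs across runs.

If it survives, I'll present fast D and slow fraction separately, resampling runs for confidence intervals. I won't call it binding, since photophysics or anomalous diffusion could look similar.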